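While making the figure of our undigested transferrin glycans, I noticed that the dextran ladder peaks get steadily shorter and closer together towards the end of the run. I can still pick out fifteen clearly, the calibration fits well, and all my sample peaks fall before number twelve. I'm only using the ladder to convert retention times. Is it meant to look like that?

Yes, that is how a dextran ladder should look. It is made by partially hydrolysing dextran, which yields fewer molecules of the longer chains. Each chain carries just one fluorescent label regardless of its length, so the later peaks are smaller. They also get closer together because each extra glucose makes proportionally less difference to retention as the chain grows.

Peak height doesn't enter into the conversion, provided you can locate each apex, and the usual fifth-order polynomial or cubic spline fit takes care of the changing spacing. With fifteen clear peaks, a good fit and all your transferrin glycans eluting before number twelve, you have calibration points to spare beyond your last sample peak.

Go ahead and convert to glucose units. For the figure, a tidy option is to keep retention time on the bottom axis and mark the ladder positions as numbered ticks along the top, where uneven spacing is expected.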